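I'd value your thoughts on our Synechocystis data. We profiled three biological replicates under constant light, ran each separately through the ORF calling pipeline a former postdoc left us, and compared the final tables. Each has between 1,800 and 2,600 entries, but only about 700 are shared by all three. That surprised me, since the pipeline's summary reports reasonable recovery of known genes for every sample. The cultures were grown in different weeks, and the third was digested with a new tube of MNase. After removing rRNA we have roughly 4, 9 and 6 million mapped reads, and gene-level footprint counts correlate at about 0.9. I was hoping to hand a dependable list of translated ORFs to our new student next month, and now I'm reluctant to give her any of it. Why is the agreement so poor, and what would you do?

My best bet is that you are intersecting noisy, thresholded calls with uncertain starts. MNase gives weak reading frame information in bacteria, so gene counts can agree while ORF boundaries do not. I would check these in order:

1. Different starts may be counted as different ORFs. Rematch the tables by replicon, strand and stop coordinate. If overlap jumps, you have your explanation, but check lengths too. Some eukaryotic callers, such as Ribo-TISH, often report short fragments that share a gene's stop, and your summary may count these as recovered genes. Recompute recovery requiring call and gene to each cover 70% of the other, then 1%. If it is much lower at 70%, look for fragments in a browser.

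2. Weak calls may be crossing the threshold by chance. Split the overlap by annotated versus novel, length and coverage. Then run two random halves of the 9 million read library. If they disagree similarly, depth and the caller are sufficient explanations.

3. Digestion or culture differences may matter. If replicate three is the outlier, compare read lengths and start codon metagenes, and recalibrate offsets per library using 3′ ends.

For the list, pool all 19 million reads, mask structural RNAs, call once, and count each candidate in each replicate. As a starting filter, require ten reads in at least two replicates, spread along the ORF. Give your student three tiers: supported annotated genes, reproducible novel ORFs checked by eye, and tentative calls. The first should be comfortably ready next month.

If the calls remain unstable or are mostly fragments, try a bacterial caller such as DeepRibo. Treat novel starts as provisional until you have initiation profiling or peptide evidence.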